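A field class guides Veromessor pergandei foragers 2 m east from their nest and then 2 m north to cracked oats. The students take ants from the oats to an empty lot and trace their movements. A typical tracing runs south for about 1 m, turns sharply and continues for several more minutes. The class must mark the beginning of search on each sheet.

1. Why is it premature to mark the first turn?

The return route runs south and then west. An ant can make that change without pheromone or recognisable surroundings, apparently prompted by her internal reckoning of the journey. The stretch after the turn may therefore still be homing.

2. Does turning after only 1 m count against retracing?

It does not. Expect turns anywhere from about two-fifths to four-fifths of the way to the bend. The shortfall is even useful, because from this point the next leg's bearing is 270°, while the place where the nest would be lies at about 243°. Direction can thus distinguish retracing from a shortcut.

3. How should the students decide where the mark belongs?

They should measure every ant's heading from her turn and apply the Rayleigh test, Z = nr², for n ants with mean resultant length r. Significant clustering, with a 95% confidence interval covering west but excluding the nest direction, supports retracing. They should then test later segments and mark where agreement disappears. Few colonies have been examined, so their own tracings must settle the matter.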